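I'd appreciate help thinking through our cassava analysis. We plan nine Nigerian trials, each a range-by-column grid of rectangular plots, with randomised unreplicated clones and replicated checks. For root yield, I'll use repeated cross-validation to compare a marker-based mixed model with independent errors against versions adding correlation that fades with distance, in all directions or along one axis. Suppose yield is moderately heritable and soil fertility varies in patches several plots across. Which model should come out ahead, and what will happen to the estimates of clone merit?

Let's draw the grid and shade a fertile patch several plots wide. Every clone inside it gets a boost. With independent errors, we split that boost between clone merit and noise. With spatial correlation, we can see that unrelated neighbours all did well and assign their shared advantage to the ground.

Could we strip out real genetic signal too? That would matter if relatives were planted together, but we've randomised them. Marker similarity and field distance should therefore be largely unrelated, and the replicated checks help anchor the separation.

What about vigorous cassava suppressing its neighbours? That creates negative correlation, which a smooth decay won't capture. It would have to rival the fertility effect to erase our gain, and with patches spanning several plots and nothing suggesting severe competition, we'd expect the positive correlation to dominate.

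So we should expect a spatial model to come out ahead in most trials, probably modestly, with near ties where the patches are weak. For roughly round patches, we'd favour correlation in all directions, using actual distances between plot centres because the plots are rectangular. A single-axis version may win where fertility runs in strips, or where long, narrow plots leave close neighbours along only one axis. We should compare them on the same folds and the same target.

Residual variance should fall and merit estimates should become more accurate. Clones on good ground move down, those on poor ground move up, and some near the selection cutoff swap places.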